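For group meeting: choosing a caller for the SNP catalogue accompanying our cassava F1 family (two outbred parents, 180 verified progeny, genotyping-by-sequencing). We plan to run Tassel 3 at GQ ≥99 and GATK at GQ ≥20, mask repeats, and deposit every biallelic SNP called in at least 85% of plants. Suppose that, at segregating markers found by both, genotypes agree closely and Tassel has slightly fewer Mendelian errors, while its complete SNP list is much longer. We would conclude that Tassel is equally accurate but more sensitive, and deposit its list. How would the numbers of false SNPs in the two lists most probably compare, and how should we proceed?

What does the agreement actually test? It covers segregating markers that both callers found. Tassel's extra sites lie outside that set, so their accuracy is unmeasured.

What should a real SNP look like here? Two diploid parents carry four chromosome copies. A segregating allele should therefore have a minor frequency near 25% or 50%. At least about ninety progeny should carry it. Verified parentage rules out stray plants as a source of rare alleles.

How often could errors mimic a SNP? At ten reads per plant, each position gets 1,800 reads. An error rate of one in a thousand gives about two wrong bases per position. Most never become calls. But if just 1% of a few million positions do, that makes tens of thousands of false SNPs, rivalling the real ones.

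Would the filters stop them? A site with 178 confident homozygotes and two false heterozygotes easily passes the 85% rule. Repeat masking removes some mismapping, but not these errors. Is GQ 99 much stricter than 20? I cannot assume so, because the callers compute it differently. GATK also weighs base qualities and evidence that the site varies, while Tassel's tag counting largely discards base quality. Even the Mendelian error rate would look low at a nearly invariant site.

I therefore expect Tassel's list to hold considerably more false SNPs, plausibly several times as many or worse. I am fairly confident of the direction, but not the factor. Before depositing, compare allele frequency distributions for shared and caller-specific sites. A pile near zero would expose the extras as errors. Use GATK as the base catalogue, and admit sites from either caller only when their segregation fits the parental genotypes.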